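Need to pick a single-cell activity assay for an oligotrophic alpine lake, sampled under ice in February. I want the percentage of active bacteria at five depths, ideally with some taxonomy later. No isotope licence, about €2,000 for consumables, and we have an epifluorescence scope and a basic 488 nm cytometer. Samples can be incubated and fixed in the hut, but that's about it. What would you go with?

I'd use BONCAT with HPG and count by microscopy. It needs no isotopes, combines with CARD-FISH later, and should fit your budget with separately bought reagents.

- Incubate triplicate 20 to 30 mL samples per depth, plus a prefixed control, with 20 nM HPG, dark and at lake temperature. Start with six hours, but pilot 4, 8 and 24 hours and 100 nM if possible.
- Fix with 2% formaldehyde, keep cold, filter onto 0.2 µm polycarbonate within 24 hours, and freeze.
- Click with Alexa 488 picolyl azide, which detects faint cells better than standard azide, counterstain with DAPI, and save spare wedges for FISH. Embed in agarose for CARD-FISH only after clicking, since it otherwise raises background, and pilot that sequence for cell and signal loss.

Bring back unfixed water for 16S sequencing too. Your cytometer suits SYBR Green total counts but may miss faint BONCAT cells. CTC is simpler, but would badly undercount here.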